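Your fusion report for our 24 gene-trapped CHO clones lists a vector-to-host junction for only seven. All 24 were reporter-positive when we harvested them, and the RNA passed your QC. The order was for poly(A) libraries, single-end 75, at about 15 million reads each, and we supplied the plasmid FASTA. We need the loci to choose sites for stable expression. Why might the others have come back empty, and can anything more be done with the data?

Most likely, the libraries sampled too few junctions. Trap junctions lie at the reporter's 5′ end, poly(A) libraries favour the 3′ end, and a single 75-base read must cross the join with about 20 bases on each side. At 15 million reads, that is easily missed even with good RNA. The search could also have missed host sequence absent from the reference, or splicing to a cryptic acceptor nearer the reporter, particularly if your vector has an IRES or long linker there. Finally, some clones may express the reporter from a vector promoter or concatemer, without a host fusion.

Yes, the data merit another pass, starting with each clone's coverage across your plasmid. Coverage fading before the acceptor indicates undersampling, a stack of clipped reads marks a recoverable junction, and continuous coverage from upstream plasmid suggests vector-driven expression. We'd also work upstream from reads containing the reporter's first coding bases, which should be retained even if the designed acceptor is bypassed. We can then assemble the clipped ends and search both CHO-K1 and Chinese hamster PICR assemblies, accepting even single reads as leads for RT-PCR. This may recover some clones, though probably not all 17.

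For the rest, I'd go to genomic DNA before buying more RNA-seq. Splinkerette PCR is economical for vectors with defined ends, while targeted locus amplification or Cas9-targeted nanopore sequencing better suits randomly integrated plasmid. Include the seven solved clones, since RNA junctions usually identify only the intron. To save money, first shortlist clones with stable expression and a single copy by digital PCR.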